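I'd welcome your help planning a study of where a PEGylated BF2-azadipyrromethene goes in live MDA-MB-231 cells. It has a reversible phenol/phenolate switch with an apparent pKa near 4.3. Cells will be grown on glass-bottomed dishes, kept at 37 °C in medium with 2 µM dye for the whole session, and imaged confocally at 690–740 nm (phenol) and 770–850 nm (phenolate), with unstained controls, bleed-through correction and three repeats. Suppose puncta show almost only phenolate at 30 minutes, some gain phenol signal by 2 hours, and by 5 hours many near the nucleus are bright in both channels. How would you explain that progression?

Let's put numbers on the switch. With a pKa of 4.3, we get under 1% phenol at pH 6.5, about 6% at 5.5, 17% at 5.0 and 39% at 4.5. Even a lysosome should therefore retain plenty of phenolate.

That calculation comes from dilute, well-mixed solutions, and assumes that the dye exchanges protons freely with its surroundings. Does ours? PEG favours a hydrated, dispersed dye, and the switch is reversible. Protein or membrane binding could shift the pKa by some tenths, affecting an absolute pH estimate. To explain the whole progression, though, binding would have to shift it far enough to mimic acidification just as vesicles mature, which is much less likely.

Could fresh dye from the medium keep supplying phenolate? It keeps arriving, but proton exchange takes far less than a second, while trafficking takes minutes to hours. New dye adopts the vesicle's pH almost immediately, so it adds brightness without preserving its earlier state. An unresolved young endosome beside a lysosome could cause occasional overlap, but hardly this widespread pattern.

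We're most likely watching endocytosis followed by acidification. At 30 minutes the dye occupies early endosomes, too mildly acidic to give much phenol. By 2 hours some has reached late endosomes and lysosomes, and by 5 hours it has accumulated in perinuclear lysosomes, where pH is close enough to the pKa for both forms to emit. We'd follow the phenol-to-phenolate ratio per punctum to separate acidification from accumulation, adding a lysosomal marker to confirm compartment identity.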